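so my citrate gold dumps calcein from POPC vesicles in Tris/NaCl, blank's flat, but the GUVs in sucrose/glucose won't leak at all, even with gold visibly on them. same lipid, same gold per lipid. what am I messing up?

Probably nothing. My best bet is the salt difference. Citrate gold can make PC vesicles leak in NaCl, yet bind with almost no leakage in low salt. Your flat blank can't reveal an effect that needs both gold and salt. Salt may cluster the gold by screening its charge, or stiffen the membrane so it forms defects instead of bending, but the mechanism isn't settled.

The quickest test is to run your calcein vesicles with gold in Tris/NaCl and in Tris/sucrose of matching pH and osmolality, plus a few mixtures, each with its own blank and Triton control. If leakage fades as the salt drops, you have your answer. Report it as salt-dependent leakage, which still matters physiologically. Watch the gold too, since a shift from red to purple means aggregation.

- If salt matters, grow the GUVs in sucrose and dilute them into osmotically matched Tris/NaCl before adding gold. They'll still sink. Coat the glass with BSA and rinse well so they don't burst on it.
- If it doesn't, you may be missing small leaks. A brief defect can empty a 100 nm vesicle, but a 10 µm GUV has 100 times more volume per membrane area. Put a few micromolar calcein outside, follow entry for an hour or two against a gold-free control, and try more gold.
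- Curvature or tension could also matter. Compare vesicles extruded at 50, 100 and 200 nm, and tighten floppy GUVs by making the outside about 5% hypotonic.

If the GUVs still hold, add melittin to confirm you can detect leakage. If that works, binding without leakage may be your real result.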